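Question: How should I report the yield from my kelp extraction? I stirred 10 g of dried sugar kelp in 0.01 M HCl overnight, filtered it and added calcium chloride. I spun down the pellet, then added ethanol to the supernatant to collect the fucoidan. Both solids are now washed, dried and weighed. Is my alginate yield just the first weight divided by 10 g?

Best answer: That could be severalfold too high, possibly tenfold. Such dilute acid releases fucoidan but little alginate, and calcium precipitates unselectively, so your pellet may contain more fucose than mannuronic acid. Evidence on the error's size is thin, so measure yours.

Hydrolyse both solids, since alginate can also reach the ethanol fraction. Measure fucose, mannuronic acid and guluronic acid by anion-exchange chromatography, correcting uronic acid losses against a known alginate. For each solid, alginate yield (%) = 100 × mass × summed uronic acid fractions × 0.907 ÷ 10 g. Name each by its sugars.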